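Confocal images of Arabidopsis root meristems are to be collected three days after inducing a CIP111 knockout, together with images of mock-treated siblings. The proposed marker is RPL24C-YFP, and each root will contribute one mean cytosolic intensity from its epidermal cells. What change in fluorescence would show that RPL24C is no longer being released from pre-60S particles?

A pixel sums bound and free fusion, so brightness need not track retention of native protein. Here, cytosolic RPL24C-YFP begins bright and decreases, although native RPL24C accumulates in cytosolic 60S fractions from callus lacking CIP111's partners. Why it decreases is unresolved.

Yeast suggests that NOG1-1 departs after RPL24C, so a block should strand it too. Normally nuclear YFP-NOG1-1 does gain cytosolic signal in this knockout. Therefore, image that indirect reporter, calculate induced minus mock background-subtracted cytosolic intensity, and judge the gain against control variation. For RPL24C itself, use 60S mass spectrometry.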